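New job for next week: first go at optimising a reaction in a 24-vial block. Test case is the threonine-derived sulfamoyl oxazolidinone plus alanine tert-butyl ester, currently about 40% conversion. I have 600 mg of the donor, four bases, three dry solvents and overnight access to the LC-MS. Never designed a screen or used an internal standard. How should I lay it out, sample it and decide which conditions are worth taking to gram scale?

I'd run four bases against three solvents in duplicate, including your current conditions as the control. Duplicates show which differences are real.

1. Use 20 µmol of donor per vial in 200 µL total. At a molecular weight of 350, that consumes about 170 mg.
2. Make a 0.2 M donor stock in each solvent, containing 0.25 equivalents of biphenyl as internal standard, and dispense 100 µL. Check first that biphenyl elutes clear of everything.
3. Add 1.2 equivalents of alanine ester and 2 of base, plus one more if using the hydrochloride. Weigh out anything insoluble.
4. Seal and stir at your current temperature, staying below the lowest solvent boiling point.
5. Sample at the start, 2 hours and overnight, cooling before opening. Dilute 5 µL into 1 mL of aqueous acetonitrile with 0.1% formic acid, and filter.
6. Divide the product and donor UV areas by the biphenyl area, which cancels sampling and evaporation errors. Use the mass trace for identity, and try 210 nm if absorbance is weak.

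Rank by product formed, since donor can also vanish by decomposition. A weighed mixture of pure product and standard converts ratios to yields. Treat gaps under ten percentage points as ties.

Track diastereomer ratio too, since long heating with base may epimerise either α-carbon. Epimers have identical masses, so check beforehand that your method separates them by spiking in product made from the opposite alanine enantiomer.

Repeat the best two on 100 mg, checking isolated yield and crude NMR for doubled signals, before making more donor for gram scale. If everything stalls, screen amine excess and temperature next, watching that ratio. If it worsens, cut base, heat and time, or try a cold sulfamoyl chloride coupling, keeping tert-butyl esters and free hydroxyls out of the hot sulfuryl chloride step.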